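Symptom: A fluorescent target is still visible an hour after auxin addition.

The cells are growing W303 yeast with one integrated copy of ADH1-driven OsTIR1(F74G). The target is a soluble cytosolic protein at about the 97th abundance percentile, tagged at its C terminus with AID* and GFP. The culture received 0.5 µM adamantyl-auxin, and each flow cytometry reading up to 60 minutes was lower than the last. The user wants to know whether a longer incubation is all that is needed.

Likely cause: There is a lot of protein to clear, so extending the incubation is the right response.

Leftover target can be caused by too much receptor when OsTIR1(F74G) is expressed from the very strong TDH3 (GPD) promoter. This strain has a single ADH1 cassette, which supplies a moderate and sufficient amount, so that explanation does not apply. Proteins in the top 5% by abundance may simply need two hours or longer. Keep the strain and proceed as follows.

1. Grow it alongside an untagged strain and a tagged strain that has no receptor. Call the signals from these controls B and N, respectively.

2. Add 0.5 µM adamantyl-auxin during active growth. Read the fluorescence, F(t), at 0, 15, 30, 60, 90 and 120 minutes, and add later samples if it is still dropping. Dilute as needed with medium containing auxin to keep the cells growing.

3. Calculate the fraction remaining as (F(t) − B)/(F(0) − B). Subtracting B prevents autofluorescence from being counted as surviving protein.

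4. Calculate the loss before treatment separately, as 1 − (F(0) − B)/(N − B). This tells you whether the untreated culture is a fair starting point.

5. If you need a little more speed, try up to 5 µM adamantyl-auxin. Expect only a slight improvement.

6. Schedule the downstream assay for the first time at which the remaining fraction is low enough for your purpose.

If the curve flattens early, consider the protein's rate of production. The very most abundant yeast proteins may lose only a tenth to a half of their signal, probably because synthesis offsets degradation, and extra receptor will not rescue them. These timings rest on only a few abundant proteins, so let your own extended curve decide the incubation.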